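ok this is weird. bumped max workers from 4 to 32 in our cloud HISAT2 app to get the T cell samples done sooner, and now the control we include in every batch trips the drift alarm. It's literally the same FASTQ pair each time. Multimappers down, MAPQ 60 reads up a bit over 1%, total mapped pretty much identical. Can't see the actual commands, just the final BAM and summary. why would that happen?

Most likely the app splits your FASTQs among workers, so each HISAT2 process now sees an eighth as many reads. By default, HISAT2 remembers splice junctions it finds and uses them to align later reads, and smaller chunks mean fewer learned junctions. A read that used to match both a spliced gene and its processed pseudogene may now get just one placement and MAPQ 60. It maps either way, so the total barely moves, but the extra unique reads aren't necessarily placed correctly.

The other possibility is that the app version, index or defaults changed at the same time. Here's how I'd sort it out:

1. Run samtools view -H on the old and new BAMs. The @PG lines often preserve the HISAT2 version and full command, and multiple entries may reveal the chunking.
2. Rerun the control with 4 workers. If the old numbers return, worker count is responsible, though tiny differences from threading are normal. If they don't, ask the provider what was updated and pin the earlier version.
3. Compare gene counts and look at reads that went from NH above 1 to NH of 1. Changes concentrated in ribosomal protein genes, other pseudogene-rich families and the pseudogenes themselves would support the junction explanation.

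For now, go back to 4 workers and realign any T cell samples processed at 32, since a 1% overall shift can hide much larger changes in individual genes. You can recover the speed by running more samples at once, if the app allows it.

For a lasting fix, ask the app's maintainer for --no-temp-splicesite plus a fixed --known-splicesite-infile, which should make results essentially independent of chunking. If you need novel junctions, collect them in a first pass and give every worker the same list. Verify that 4 and 32 workers agree, then set a new control baseline and reprocess anything you'll compare against. I wouldn't widen the alarm limits, as it caught a real processing change.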